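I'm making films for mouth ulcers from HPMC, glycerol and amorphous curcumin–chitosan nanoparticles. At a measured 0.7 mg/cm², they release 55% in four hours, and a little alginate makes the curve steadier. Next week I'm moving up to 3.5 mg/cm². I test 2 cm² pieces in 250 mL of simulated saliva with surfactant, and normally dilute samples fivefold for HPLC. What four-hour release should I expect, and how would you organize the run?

Plan for a few percent, and be prepared to get less curcumin out than you do now. Your present film delivers about 0.39 mg/cm². Higuchi scaling would predict about 25% release at the new loading, and equal mass would mean 11%, but both can be severalfold too high. At a planning value of 3%, you would get roughly 0.1 mg/cm². The suspected cause is drug dissolving into the swollen HPMC faster than it can diffuse away, then precipitating there.

On casting day, make the new strength, your current film as a control, and one or two strengths between them. Also make a 3.5 mg/cm² film in hydroxypropyl starch. A matrix that falls apart sooner is your best prospect of releasing most of that dose, and pregelatinized starch is a reasonable second choice. I would not spend the week on propylene glycol, polyvinyl alcohol or alginate. The benefit you see from alginate is unlikely to survive the higher loading, and it can reduce entrapment.

Before sampling, assay the payload and work out payload × area × fraction ÷ volume. Here, 3.5 × 2 × 0.03 ÷ 250 gives 0.00084 mg/mL, or 0.84 µg/mL. Skip the fivefold dilution at first and calibrate well below that level. Verify that your medium dissolves comfortably more than 28 µg/mL, which represents the entire dose.

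During the run, collect full curves and time the complete disintegration of spare pieces in simulated saliva. I would worry at around nine hours and be more hopeful near six, although no dividing line is known.

Afterward, compare the curves in both percent and mg/cm². If the strong HPMC film stalls early or trails the control in mass, measure the drug left in it and request X-ray diffraction. If starch works, check piece-to-piece content and crystallization during storage before adopting it.

My estimate comes from a small evidence base, and your HPMC grade may behave differently, so let this run decide.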